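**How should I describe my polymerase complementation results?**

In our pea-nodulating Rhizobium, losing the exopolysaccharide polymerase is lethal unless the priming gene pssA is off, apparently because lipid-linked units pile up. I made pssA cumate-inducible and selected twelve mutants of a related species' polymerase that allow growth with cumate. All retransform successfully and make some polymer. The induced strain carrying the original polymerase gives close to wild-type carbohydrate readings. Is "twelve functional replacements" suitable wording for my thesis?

That wording could count as replacements many enzymes that cannot keep a normally regulated cell alive. Your carbohydrate comparison used the good polymerase on both sides. However close the readings are, they do not reveal how much extra activity a struggling mutant needs when pssA returns to native control.

Write "twelve alleles rescue under cumate induction" for now. Assay their individual yields per biomass against both reference strains, and look for small colonies or misshapen cells.

To earn the stronger claim, start from cells with unmodified pssA and add an inducible copy of the original polymerase. Leave it switched on to avoid suppressors while exchanging the resident coding sequence for each mutant, keeping the promoter and ribosome-binding site. Titer all twelve with and without inducer, alongside original and unmutated foreign polymerases, and record count ratios and colony sizes. Delete the helper copy from successful strains and recheck polymer.

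Give each background its own column. The caution rests on limited flippase evidence, so your failure rate is unknown, but it could be a majority.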